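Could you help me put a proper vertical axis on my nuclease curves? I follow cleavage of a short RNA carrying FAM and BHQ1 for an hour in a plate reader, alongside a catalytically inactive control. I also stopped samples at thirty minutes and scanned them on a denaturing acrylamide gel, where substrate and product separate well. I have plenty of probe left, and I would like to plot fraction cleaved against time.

Your thirty-minute samples can anchor the curves once you know how the two species compare in brightness on the gel. Do not take that ratio from the plate reader or a FRET calculation. BHQ1 can largely stop quenching during denaturing PAGE, so substrate may give over half the signal of equimolar product. A borrowed ratio could make your cleavage estimates several times too low. The likely explanation is a chemical change to the quencher, but evidence is limited, so test your own probe.

First, rerun the samples beside no-enzyme and inactive-enzyme controls and matched molar amounts of undigested and fully digested RNA. Image the gel before adding any stain, and subtract background.

Next, divide the digested standard's intensity by the undigested standard's and call this f. For each sample, compute F = P/(P + f × S) from its product signal P and substrate signal S.

Last, subtract the inactive control from your curve, divide by the resulting thirty-minute value, and multiply by F. This avoids assuming that the curve ends at complete cleavage.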